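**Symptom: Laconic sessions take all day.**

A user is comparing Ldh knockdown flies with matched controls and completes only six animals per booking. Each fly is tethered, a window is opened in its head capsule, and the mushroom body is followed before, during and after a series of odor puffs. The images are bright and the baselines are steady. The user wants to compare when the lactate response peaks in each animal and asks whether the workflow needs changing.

**Diagnosis:** This pace is normal, and live imaging should continue. Long sessions are avoidable when the aim is simply to compare resting levels between genotypes. In that case, PBS-dissected brains can be fixed in ice-cold 4% paraformaldehyde for 30 to 45 minutes and still show relative differences. This user needs each animal's time to peak after an odor, which a fixed specimen cannot supply.

**Action:** Keep the tethered preparation and add bookings. Alternate genotypes within the same circadian window each day. Record a baseline, log odor onset, and acquire both emission channels fast enough to resolve the response. After correcting for movement and background, calculate R = YFP/CFP for each lobe and divide by its baseline mean. Lactate binding reduces FRET, so a lactate peak appears as a minimum in R. Measure the interval from odor onset to that minimum and compare one average per fly.

**Check:** Deliver clean-air puffs to reveal movement artifacts. Record flies with no clear response separately, since their peak time is undefined.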